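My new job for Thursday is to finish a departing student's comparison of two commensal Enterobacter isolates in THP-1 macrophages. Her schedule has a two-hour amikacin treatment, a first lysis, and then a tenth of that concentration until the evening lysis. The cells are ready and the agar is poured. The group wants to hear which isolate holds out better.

If I rush this, I could name a loser that is merely more sensitive to amikacin. Macrophages swallow the drug along with their medium, and by evening even a weak dose may have cut the intracellular counts unevenly.

I'll keep the two-hour kill, rinse three times, and switch to medium with no antibiotics whatsoever. To catch outside growth, I'll plate supernatant after rinsing, in the afternoon and at harvest. Provided those counts per well are minor next to the lysates, I'll compare each isolate's evening count divided by its baseline.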